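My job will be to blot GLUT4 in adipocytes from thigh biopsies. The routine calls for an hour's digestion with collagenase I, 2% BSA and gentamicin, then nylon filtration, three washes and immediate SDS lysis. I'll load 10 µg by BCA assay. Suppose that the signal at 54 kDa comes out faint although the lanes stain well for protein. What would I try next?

Both assurances that I'd loaded enough would come from methods blind to where protein originates. A signal with several sources makes any one of them look bigger than it is. I remember that nitrite in dilute microbial cultures can suggest benzene consumption before any has occurred, probably because the community is using vitamins first.

My second source would be BSA. A mere 5 µL of digestion buffer carries ten lanes' worth of protein. I could be loading very little adipocyte material and blaming low expression. More antibody might mislead me further, since antibodies can stick to albumin at 60–65 kDa.

Further rinsing is a poor bet, as BSA can withstand three extra washes. These cells are lysed immediately, so I'll take it out of the digestion itself. I'll halve one biopsy and digest with and without BSA, using 0.05% collagenase I at 37°C. I'll compare yields, since support for equal recovery is slim, then load 10 µg of each and probe for GLUT4 and BSA. The albumin-free half should give more true GLUT4 per total protein.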